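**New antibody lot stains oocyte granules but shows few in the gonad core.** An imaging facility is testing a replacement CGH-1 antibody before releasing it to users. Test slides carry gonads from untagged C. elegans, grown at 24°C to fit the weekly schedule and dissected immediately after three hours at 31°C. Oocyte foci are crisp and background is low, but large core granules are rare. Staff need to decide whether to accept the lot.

Remake the slides using worms kept at 20°C since hatching, verifying the incubator with a thermometer. Animals grown at 24°C seldom build large core granules, although their oocytes respond, so the antibody may be reporting correctly. Leave the antibody concentration and heat dose unchanged, and expect around nine in ten heated animals to be positive. This rearing effect has not been widely replicated, so stain a warm-grown batch in parallel. If the cooler batch also has empty cores, confirm that the strain has functional tiar-1 before rejecting the lot.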